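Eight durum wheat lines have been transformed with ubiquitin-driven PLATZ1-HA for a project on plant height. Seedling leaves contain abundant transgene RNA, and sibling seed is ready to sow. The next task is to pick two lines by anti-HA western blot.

Steady-state protein equals synthesis rate divided by the degradation constant. The promoter raises only synthesis, so leaves that rapidly destroy PLATZ1 can blot blank despite abundant RNA. Therefore, sample where the native gene is most active and the protein accumulates: shoot apices with their underlying nodes at about four leaves, or stems just beginning to elongate. Evidence is limited, so pilot these beside leaves before ranking lines. For blanks, incubate the line's leaf protoplasts with 50 µM MG132 or DMSO for zero, two and four hours. An MG132-dependent band suggests proteasomal loss.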